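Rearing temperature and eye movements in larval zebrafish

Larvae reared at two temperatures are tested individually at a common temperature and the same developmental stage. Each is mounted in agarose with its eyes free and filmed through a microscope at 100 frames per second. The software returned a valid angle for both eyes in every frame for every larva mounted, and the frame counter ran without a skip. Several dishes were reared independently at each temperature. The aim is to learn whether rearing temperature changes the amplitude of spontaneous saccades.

The customary analysis averages saccade amplitudes within each animal and compares the groups. Its weakness is that it takes equally complete tracking for granted. When a saccade lasts only a few frames, a short dropout can remove part of it, and the group with more dropouts may seem to make smaller movements. Where losses are unequal, even small ones call for a further fit with the percentage of invalid samples as a continuous term.

That weakness does not affect this experiment. Every frame was captured, and each yielded valid eye angles. No larva was discarded to obtain this record. Missing samples cannot have shortened saccades in either group, and a loss term would be a column of zeros. The customary analysis is appropriate, and it runs as follows.

1. Select an observation period of equal length for all larvae, beginning after the same settling time.
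2. Apply one smoothing filter and one velocity threshold to all traces. View a selection of detected events, without knowing the rearing group, to confirm that their beginnings and ends are marked sensibly.
3. Measure the absolute change in angle during each saccade. Average across the two eyes and then across saccades, giving one value per larva.
4. Plot these values by temperature, marking the dish from which each larva came.
5. Fit `amplitude ~ temperature + (1 | dish)`. The random intercept allows for larvae having shared a dish, which is the unit that received the treatment.
6. Inspect the residuals for skew and unequal variance. If the spread grows with the mean, consider analyzing log amplitude.
7. State the temperature effect with its 95% confidence interval, together with the numbers of larvae and dishes.

A sentence recording that all frames were tracked tells the reader why data loss needed no further attention.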